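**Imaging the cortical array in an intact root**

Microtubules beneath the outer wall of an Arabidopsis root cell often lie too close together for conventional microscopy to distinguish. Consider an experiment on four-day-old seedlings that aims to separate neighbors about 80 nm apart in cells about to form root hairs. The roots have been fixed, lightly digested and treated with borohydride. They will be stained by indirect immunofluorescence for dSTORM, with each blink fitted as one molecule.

Most people first reach for 1-10 µg/mL of secondary antibody, as they would for animal cells. The root then shines brightly, yet may reconstruct into nothing recognizable. Its wall restricts TIRF, and deeper illumination raises the background. Because a fraction of the dye is always emitting, abundant label also makes spots overlap.

The remedy is a drastic reduction in secondary. Maintain the primary near 1 µg/mL and begin with 0.04 µg/mL Alexa Fluor 647 F(ab')2 for three hours at 37°C. Prepare companion roots at 0.02, 0.1 and 0.4 µg/mL, and evaluate each with

σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²),

in which σ denotes localization precision, s the point spread function's standard deviation, a pixel size, N photons per event, and b background noise in photons per pixel. Dilution lowers b and improves precision, but eventually opens gaps in the filaments. Stop before that happens, typically around 0.04-0.1 µg/mL.

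Success with this range varies among laboratories. Confirm it on your own material, and repeat the titration whenever the conjugate, target or tissue changes.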